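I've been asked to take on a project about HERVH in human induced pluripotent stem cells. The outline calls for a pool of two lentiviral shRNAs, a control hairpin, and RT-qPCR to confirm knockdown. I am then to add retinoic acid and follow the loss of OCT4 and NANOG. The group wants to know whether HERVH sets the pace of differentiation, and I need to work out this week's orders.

What catches my eye is that HERVH is the only retroviral family we would measure. In THP1 cells, there is at least one shRNA pool against HML-2 that also brings down HERV9NC, HERVK3 and HERV4, even though a search permitting one mismatch finds both hairpins specific. I don't know that this carries over to stem cells or HERVH. It does mean I can't treat a clean search as the answer. Until I look at other families, any change in differentiation is an effect of the shRNA treatment.

First I need about five other families that our cells express. I'll pick them from existing expression data and include distant ones, since close relatives alone could miss a broad decrease.

For each family, I'll align the sequences, cluster them, and put primers where each cluster varies least. I must make sure that none can amplify HERVH, or the intended knockdown would look like a fall elsewhere. These elements are plentiful in genomic DNA, so I also need controls without reverse transcriptase.

I can start with the cDNA made to confirm knockdown. I'll compare the pool with the control hairpin across three biological replicates, both untreated and in retinoic acid. Before seeing the data, I'll decide how large a drop would matter.

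If every confidence interval excludes that drop, I can write "specific among the families measured." A wide interval won't earn that wording. If anything falls, I'll repeat with each hairpin separately. Should one lower other families while an equally effective one leaves them alone, I'll replace the offender. If the decreases remain, I'll report that several families were knocked down and won't give HERVH sole credit.

This week I'll order the panel primers, and I'll have the two hairpins supplied in separate tubes.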